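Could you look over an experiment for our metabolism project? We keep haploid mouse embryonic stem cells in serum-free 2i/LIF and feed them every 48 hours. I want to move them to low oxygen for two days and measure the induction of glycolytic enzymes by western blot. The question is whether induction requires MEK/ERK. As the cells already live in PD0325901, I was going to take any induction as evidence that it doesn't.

Induction in 2i wouldn't settle that. In the E14Tg2a line, phospho-ERK disappears for the first four hours or so in serum-free 2i/LIF, then climbs back after about eight. If your cells behave similarly, ERK would be active for most of the exposure. Nanog autorepression shows how badly this test can mislead, as it continues in 2i and is abolished by PD0325901 alone. Here is what I would do.

1. Establish cultures in serum/LIF with 1 µM PD0325901 and in serum/LIF without inhibitors. This is the change that matters most. CHIR99021 pushes phospho-ERK up even under MEK inhibition, whereas PD0325901 alone in serum/LIF keeps it undetectable in E14Tg2a for 24 hours.

2. Allow at least two passages for adaptation, keeping your 2i culture alongside. Monitor ploidy as you normally would.

3. Measure suppression before the main experiment. Reports from different groups conflict, and both your line and your 48-hour interval take us beyond what I can promise. Collect all three cultures about 2 and 48 hours after feeding, at both oxygen levels, and probe phospho-ERK and total ERK on the same membrane.

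4. If phospho-ERK comes through in both inhibitor media, try raising PD0325901 or feeding daily, then repeat the blot. Pre-equilibrate replacement medium so that feeding doesn't reoxygenate the cells.

5. Run normal and low oxygen in each serum medium on the schedule that passed. Calculate induction against the normal-oxygen control from the same medium, because changing media shifts baselines.

6. Read the enzyme blots together with the ERK blots. Induction that appears in uninhibited serum/LIF and disappears with PD0325901 supports a MEK/ERK requirement, whatever happens in 2i.

Start adapting the cells at your next split, and report independence only for enzymes that still rise with phospho-ERK held down across both days.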